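In isolated mouse mitochondria respiring on 5 mM proline, 10 mM S-5-oxo-2-tetrahydrofurancarboxylic acid (S-5-oxo) inhibits respiration in liver but not detectably in kidney. Relying on this inhibitor alone can lead you to dismiss proline dehydrogenase (ProDH) wrongly. Kidney proline respiration does run through ProDH, and tetrahydro-2-furoic acid (THFA) inhibits it dose-dependently, as it does in liver.

The cause of the difference is unknown. The tissues may handle S-5-oxo differently, or it may be equally weak in both, with partial inhibition registering only in liver. Either way, an inhibitor's failure cannot exclude an enzyme unless it demonstrably blocks that enzyme under the same conditions.

Use THFA to test ProDH dependence. It needs millimolar doses, and its specificity shouldn't be assumed.

1. Measure respiration with 5 mM proline and 2 mM ADP at 37 °C. Omit glutamate plus malate, which mask the proline signal, and succinate, which acts synergistically with proline.
2. Titrate THFA up to 10 mM against a vehicle control. Include a separate succinate-only run to flag nonspecific respiratory inhibition.
3. If respiration is unchanged, measure ProDH activity with and without inhibitor. One workable recipe is 0.25 mg mitochondria, 10 µg alamethicin, 1 µM cytochrome c and 10 mM proline in 50 mM phosphate, pH 7.4, for 30 minutes at 25 °C. Stop with 10% trichloroacetic acid (half the final volume) and fresh 0.1 M 2-aminobenzaldehyde in 40% ethanol (one-tenth the final volume). Wait 30 minutes, then read at 440 nm against a proline-free blank.

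In this enzyme assay, expect 10 mM THFA to remove most activity in both tissues. S-5-oxo at 5 mM does little in either, so results at that dose do not predict its effect on respiration at 10 mM.

The tissue split applies to acute exposure of isolated mouse mitochondria. Neither it nor THFA's advantage should be assumed in other species or at other proline concentrations. In similar preparations, start with THFA and verify inhibition before trusting a negative result.

If you want to use S-5-oxo, compare vehicle, 10 mM S-5-oxo and 10 mM THFA on ADP-stimulated respiration at your working proline concentration, using fresh, pH-matched stocks and three preparations. If both inhibit strongly and spare succinate respiration, either is usable. If only THFA does, disregard negative S-5-oxo results. If neither does, assay the enzyme directly.

S-5-oxo at 10 mM remains a valid choice for mouse liver mitochondria on 5 mM proline. Elsewhere, default to THFA, and count an unchanged readout as evidence against ProDH dependence only when your inhibitor blocks the enzyme nearly completely under the same conditions.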